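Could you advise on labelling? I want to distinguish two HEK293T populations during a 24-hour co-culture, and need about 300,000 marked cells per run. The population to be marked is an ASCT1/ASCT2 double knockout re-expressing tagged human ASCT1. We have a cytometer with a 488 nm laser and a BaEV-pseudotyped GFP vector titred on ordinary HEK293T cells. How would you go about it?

Before using that vector, consider where its titre came from. It was measured on cells that differ from yours in the very component that the measurement uses. A conversion factor quietly preserves the makeup of whatever it was calibrated on. Polymer analysts find this when they apply pure poly(lactic acid)'s reference melting heat to a plasticized blend: the crystals are of another form, and the calculated crystallinity is too high.

Your titre mostly reflects entry through ASCT2. It would credit your cells with that route, and you would end up with almost no marked population.

BaEV is described as using ASCT1 too, and it fuses ASCT1 cells well, but vector entry through human ASCT1 is very poor. At three units per cell, expect about 0.05–0.3% positives, compared with over 75% through ASCT2. Even spinning the vector onto the cells helps less than tenfold. For a 24-hour experiment, I would stain one population with a green tracking dye. If you later need a permanent label, use a VSV-G-pseudotyped vector, which needs neither transporter.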